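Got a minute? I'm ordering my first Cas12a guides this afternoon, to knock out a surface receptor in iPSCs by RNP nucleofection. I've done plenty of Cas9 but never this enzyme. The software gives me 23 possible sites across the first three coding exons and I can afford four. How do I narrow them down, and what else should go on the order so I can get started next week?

Keep sites with a TTTV PAM in exons shared by all isoforms, downstream of the signal peptide and before the transmembrane domain. Drop spacers with runs of four Ts, strong hairpins, close off-targets or variants in your line, and favour 40 to 60% GC. Rank the rest with a Cas12a model such as DeepCpf1, and take four across two exons. To break ties, prefer spacers whose first eight bases are purine-rich, mainly A. They may find their target faster amid genomic DNA, though the benefit for editing is uncertain.

Order 21-base, end-protected crRNAs matched to your enzyme, with no tracrRNA. I'd buy an enhanced, NLS-tagged AsCas12a such as Ultra, since wild type edits less reliably. Add electroporation enhancer, a validated control guide, genotyping primers, a flow antibody, nucleofection reagents and ROCK inhibitor.

Start near 60 pmol enzyme and 75 pmol crRNA per 20 µL, and sequence the pools after three days. If iPSCs don't express the receptor, pick clones by genotype.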